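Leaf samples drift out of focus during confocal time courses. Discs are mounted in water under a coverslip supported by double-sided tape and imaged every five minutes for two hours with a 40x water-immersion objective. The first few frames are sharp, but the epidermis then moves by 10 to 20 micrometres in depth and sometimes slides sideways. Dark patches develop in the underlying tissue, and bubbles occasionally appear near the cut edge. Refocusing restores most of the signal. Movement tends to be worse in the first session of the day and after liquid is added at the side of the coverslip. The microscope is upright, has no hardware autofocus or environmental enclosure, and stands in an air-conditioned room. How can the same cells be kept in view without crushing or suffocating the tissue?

The likeliest cause is an unstable mount, compounded by thermal drift. Evaporation and topping up flex the coverslip and move the disc, which also swells as it takes up water. The worse first session points to the microscope warming up. Since refocusing restores the signal, bleaching is a minor concern.

Switch on one to two hours early, deflect the air conditioning and shield the stage with a plastic cover, leaving equipment vents clear. Keep all liquids at room temperature, and float freshly cut discs on water for 30 to 60 minutes before mounting.

Build a chamber that needs no topping up. Lay the disc on a thin pad of 1% agarose, with spacers matching their combined thickness so that the coverslip just touches the leaf. Fix the coverslip firmly and seal against evaporation with VALAP or silicone grease. Ideally, use gas-permeable film over a holed slide as the base, since sealed glass restricts oxygen. A trace of medical silicone adhesive holding the disc directly to the film is an alternative if it still slides.

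The dark patches probably reflect changing pockets of air and water in the mesophyll. Soaking the disc in perfluorodecalin for five minutes and mounting in it fills these spaces evenly and carries much more oxygen than water. It won't deliver water-soluble treatments, so for those use slow perfusion with aerated medium. Image away from the cut edge and large veins, at low laser power.

Let the mount settle on the stage for 15 to 20 minutes, then collect stacks with about 20 µm spare on either side and register them with Correct 3D Drift in Fiji. Immersion water can also dry out within two hours, so use an immersion fluid with water's refractive index.

If movement persists, image beads dried onto the coverslip's underside along with the leaf. Beads and cells moving together implicate the microscope or coverslip, whereas cells moving alone mean the tissue needs longer equilibration or better anchoring.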